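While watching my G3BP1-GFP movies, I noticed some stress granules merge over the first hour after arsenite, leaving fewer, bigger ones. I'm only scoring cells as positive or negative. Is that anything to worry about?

No, that's normal. Stress granules behave like liquid droplets, so they appear as many small foci and fuse into fewer, larger ones over the first hour of arsenite. A cell stays positive through all of that, so your scoring holds.

Just make sure your cutoff doesn't demand so many granules that a cell with a few big ones becomes negative. At least two or three distinct cytoplasmic foci, scored at the same time after treatment in every condition, works well.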